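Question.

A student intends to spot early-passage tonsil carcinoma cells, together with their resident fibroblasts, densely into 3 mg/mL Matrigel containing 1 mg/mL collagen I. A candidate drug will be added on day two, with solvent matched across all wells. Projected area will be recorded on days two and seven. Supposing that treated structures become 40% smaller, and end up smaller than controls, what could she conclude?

Model answer. Solvent toxicity cannot explain a difference between groups, because every well receives the same amount.

The weakness is that area reports on both the cells and their support. Wherever contractile cells are anchored to deformable fibres, they can pack the same living material into less space.

Here the fibroblasts can contract the collagen, probably by integrin-mediated traction, and gel destruction typically comes after about five days, before her final image. The decrease could therefore overstate killing. Controls do not resolve this, since the drug might alter contraction itself. She could conclude that treatment changes the footprint, but not that it kills tumour cells or blocks invasion.

She should use pure Matrigel at 4 mg/mL, because no safe lower dose of collagen is established. With ordinary serum medium this would give small, non-invasive structures, so she should instead feed a 1:1 mixture of complete Endothelial Cell Growth Medium 2 and filtered fibroblast-conditioned medium. Untreated wells should be followed for all seven days and show no retraction before she interprets a smaller area as a drug response.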